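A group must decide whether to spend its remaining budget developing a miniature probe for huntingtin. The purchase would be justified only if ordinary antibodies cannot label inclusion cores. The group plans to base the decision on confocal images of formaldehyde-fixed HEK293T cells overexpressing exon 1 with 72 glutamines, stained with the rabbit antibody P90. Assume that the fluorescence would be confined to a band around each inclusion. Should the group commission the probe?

The usual reasoning takes the width of the band as the depth that antibodies can reach and concludes that a smaller probe is needed. Its flaw is that one clone stands in for all antibodies.

**Question 1. Why can't the band justify the purchase?**

In fixed HEK293T cells overexpressing this construct, the mouse antibody PHP9 fills inclusions that P90 only outlines. Why they differ remains an open question, but an ordinary antibody does label those cores.

**Question 2. What should the group do before spending the money?**

It should stain the same inclusions with both clones. Fix transfected and untransfected cells in 3.7% formaldehyde for 10 minutes, omitting epitope retrieval. Block for an hour with 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100. Apply P90 at 0.5 μg/ml together with PHP9 at 3–4 μg/ml overnight at 4 °C. Wash, and apply distinguishable anti-rabbit and anti-mouse secondaries at 1:400 for 2 hours at room temperature. Collect confocal sections through the inclusion centers in both channels, judging background from the untransfected cells.

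The particular clone matters most. PHP1 recognizes a different site from P90 and still gives rings in these cells. PHP7 and PHP8 recognize the same site as PHP9 but stain inclusions only faintly at 72 glutamines. P90 remains in the mixture because PHP9 is poor at showing diffuse protein and appears to overlook some inclusions.

**Question 3. How does each outcome affect the purchase?**

If both antibodies give rings, or PHP9 is dim, the images establish nothing about the core. The group should hold the money and try a further clone or epitope retrieval. If PHP9 fills the P90 bands, as expected, the cores are neither empty nor closed to all antibodies. The group should then decline the new probe and use the two existing antibodies.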